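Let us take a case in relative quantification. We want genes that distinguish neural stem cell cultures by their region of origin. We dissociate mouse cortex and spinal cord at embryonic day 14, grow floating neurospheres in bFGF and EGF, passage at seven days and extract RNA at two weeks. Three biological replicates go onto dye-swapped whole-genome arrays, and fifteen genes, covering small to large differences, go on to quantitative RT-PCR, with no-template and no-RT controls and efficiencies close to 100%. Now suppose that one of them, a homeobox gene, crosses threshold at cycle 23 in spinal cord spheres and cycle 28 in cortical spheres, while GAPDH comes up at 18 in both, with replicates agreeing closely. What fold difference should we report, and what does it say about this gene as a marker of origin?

We first normalise to GAPDH, which gives a ΔCt of 23 − 18 = 5 for spinal cord and 28 − 18 = 10 for cortex. The difference is five cycles, and with efficiencies close to 100%, each cycle represents a doubling, so the ratio is 2⁵, or 32.

We might wonder whether this reflects maturity, since the cord develops ahead of the cortex. For that to explain the result, the gene would have to follow a steep developmental timetable, with the original lead persisting through two weeks of selection for dividing progenitors in the same growth factors. That is an unlikely explanation for so large a difference in a homeobox gene, since many of these record position early and keep that pattern through cell division. In any case, our question is whether the gene distinguishes cultures made from these two sources, and it does so reproducibly.

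We therefore report about 32-fold higher expression in spinal cord spheres, which makes this gene a good marker of spinal cord versus cortical origin in these cultures.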